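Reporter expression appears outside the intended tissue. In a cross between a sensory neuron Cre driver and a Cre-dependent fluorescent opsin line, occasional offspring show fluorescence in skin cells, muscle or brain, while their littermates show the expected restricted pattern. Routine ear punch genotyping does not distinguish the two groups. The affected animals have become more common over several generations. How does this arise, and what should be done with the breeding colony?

The likeliest cause is germline recombination. Many sensory neuron Cre drivers are occasionally active in developing sperm or eggs, so a parent carrying both Cre and the opsin allele can transmit a copy with its stop cassette already removed. That copy expresses wherever its promoter is active, no longer needs Cre, and spreads if carriers are bred. Routine genotyping misses it because the primers usually recognize sequence present in both versions.

The other main possibility is Cre activity in the early embryo, including Cre carried over in the egg, which often gives patchy expression and can also reach the germline. Normal driver activity in other tissues would be more consistent across littermates.

To check, run a PCR spanning the stop cassette on ear DNA, alongside an assay for the intact cassette. In an animal with one opsin allele, finding only the excised form indicates germline or very early recombination, while substantial amounts of both suggest mosaicism. Widespread fluorescence in a Cre-negative animal shows that recombination has happened without an inherited driver. Crossing a suspect to a wild type will confirm transmission.

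Screen all current breeders and retire those with the excised allele, then test their descendants. Maintain the Cre and opsin lines separately, cross them to produce experimental animals, and do not breed from the double-positive offspring. If you must use double-positive parents, choose the sex with less germline activity for that driver and screen every pup. Should no clean opsin stock remain, order fresh founders. If ectopic expression persists in first-generation crosses from clean stocks, swap which parent supplies Cre, then consider an inducible driver or viral delivery.

Checking ear punches under a fluorescence microscope at weaning is a quick additional screen, since affected tissue usually glows throughout. Finally, test archived DNA from past experimental animals and exclude those affected, because light could have activated keratinocytes, muscle or unintended neurons.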